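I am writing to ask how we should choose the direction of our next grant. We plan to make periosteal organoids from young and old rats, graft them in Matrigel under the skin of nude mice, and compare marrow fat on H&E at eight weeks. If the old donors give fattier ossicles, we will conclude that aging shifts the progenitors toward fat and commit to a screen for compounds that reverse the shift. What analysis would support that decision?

Your screen depends on two things that H&E cannot establish here: that the spaces are adipocytes, and that rat cells produced them. The first needs attention at harvest. This graft system produces vacuoles that look just like marrow fat while testing negative for perilipin and Oil Red O. They are thought most likely to be residual Matrigel, though nothing in those stains proves it and hidden lipid is still a possibility. An age difference in vacuoles could send you screening against a fate change that never occurred.

First, keep part of every fixed ossicle for cryosections, and protect it from ethanol, xylene and similar solvents. You cannot get the lipid back from a wax block.

Second, harvest fatty marrow as your positive control and put it through identical processing. Handle young and old samples together.

Third, stain adjacent frozen sections with Oil Red O and for perilipin, including the control in each run. The antibody must recognize both species.

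Fourth, classify the spaces. Lipid enclosed by a perilipin rim is an adipocyte. Lipid by itself raises the possibility of oil cysts or fat necrosis. A space with neither is non-adipocytic, as long as the control has stained, and should not be named as gel without evidence of matrix inside. Perilipin by itself or a blank control calls for a review of processing and a fresh run.

Fifth, determine the origin of the confirmed adipocytes with a rat marker such as RT1a. Most cavity cells are supplied by the mouse, so even real fat may say little about the fate of your progenitors.

Finally, calculate donor-derived adipocytes per unit cavity area and compare ages, treating each donor rat as a replicate. Report host adipocytes and other spaces separately. Commit to the screen if old donors yield more confirmed rat adipocytes, and hold it back if the difference lies only in unverified vacuoles.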